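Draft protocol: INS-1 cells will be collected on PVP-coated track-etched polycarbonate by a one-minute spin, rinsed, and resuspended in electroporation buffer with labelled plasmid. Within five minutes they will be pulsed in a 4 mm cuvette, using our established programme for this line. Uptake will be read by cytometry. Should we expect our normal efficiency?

Comments: A spin onto pores followed by prompt pulsing recalls methods that depend on a newly formed seal. Forced contact can leave such seals leaky if adhesion is slow. That is probably why INS-1 cells pulsed through bare, PVP-coated or even fibronectin-coated polycarbonate receive so little plasmid, and do much better on alumina.

For that to matter, the pores must be the route for current and DNA. In this draft, the cells have left the membrane before the pulse, and float in plasmid between the cuvette's electrodes. There is no seal to fail, so expect your normal efficiency and keep the filter as specified.

1. Collect and rinse the cells.
2. Resuspend them with plasmid at your usual density.
3. Run the established cuvette programme.
4. Wash the cells and measure uptake.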